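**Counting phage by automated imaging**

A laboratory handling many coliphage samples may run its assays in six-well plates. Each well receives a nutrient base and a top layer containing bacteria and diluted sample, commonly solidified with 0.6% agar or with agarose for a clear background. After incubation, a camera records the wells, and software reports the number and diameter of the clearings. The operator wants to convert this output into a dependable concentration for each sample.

A camera can count only the plaques that the gel allows to develop. Conventional overlays of 0.5–0.75% agar can yield small plaques and titers that are severalfold too low. Dilute agarose is no sure remedy, since its plaques can be half the width of those in equally dilute agar, or less, and fewer in number. The likely explanation is restricted phage movement, although this is an inference. The gel should therefore be chosen before the software is tuned.

1. Take 0.3% bacteriological agar (3 g per liter of broth) on a 1.5% base as the starting formulation, and bracket it with 0.2% and 0.5%. For jumbo phages, with genomes above 200 kb, also include agarose at about 0.15%.
2. Distribute a single dilution series among the formulations in duplicate wells. Perform three independent runs with identical host density, layer volume and incubation.
3. Leave the plates level at about 20 °C for 30 minutes, extending this for the weakest gels. Keep lids uppermost if the layers might slip.
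4. Image the wells with a scale, measure isolated plaques, and confirm by eye that touching plaques have not been scored as one.
5. Divide each count by the product of sample volume in milliliters and dilution. Plot log titer against gel concentration, and locate the region where further softening brings no gain.
6. From that region, select the weakest gel that sets consistently and leaves plaques distinct. Routine work generally suits 0.3%, whereas 0.2% gives larger plaques and requires fewer per well.

The starting recipe rests on limited evidence from deep overlays, so the comparison must be made at the depth actually used in the wells. A plateau marks the best recovery under those conditions without proving that every infectious particle was detected. Once selected, the formulation is held fixed, because neither counts nor diameters transfer directly between overlays.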